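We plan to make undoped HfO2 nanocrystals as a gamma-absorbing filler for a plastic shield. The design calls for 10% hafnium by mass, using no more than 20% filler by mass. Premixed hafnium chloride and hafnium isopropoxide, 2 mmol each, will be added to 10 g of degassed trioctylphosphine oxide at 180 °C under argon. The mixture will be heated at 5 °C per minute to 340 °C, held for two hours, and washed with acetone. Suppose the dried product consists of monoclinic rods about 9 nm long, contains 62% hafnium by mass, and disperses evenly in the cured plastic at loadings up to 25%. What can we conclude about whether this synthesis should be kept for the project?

The design needs 10% hafnium, and the dried powder contains 62%. Dividing one by the other gives a filler loading of about 16.1%. At the permitted 20%, the plastic would contain 12.4% hafnium, and both loadings fall within the range that disperses evenly.

Pure hafnium dioxide is about 85% hafnium, so roughly 27% of this powder is something else. That is understandable, because trioctylphosphine oxide does more than serve as the solvent. It and its phosphorus-containing breakdown products bind to the crystals, and rods this small have plenty of surface. Acetone may leave some free solvent as well. However, the measured 62% already includes all that weight, and the coating probably helps dispersion. Stripping it could sacrifice a useful property to gain hafnium you do not need.

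The chloride precursor can leave surface chloride, and residual phosphorus compounds could interfere with curing or soften the plastic. Yet the material has already been dispersed in cured plastic above the intended loading, which argues against serious interference. Long-term softening remains possible, but nothing given suggests it.

The condensation also releases volatile products, including isopropyl chloride and propene. These call for ordinary venting, and should not persist through heating and drying. The isopropoxide may bring alcohol or moisture that changes crystal growth, but the product already has a workable size.

Could the monoclinic phase, rod shape or absence of dopant matter? They might in a scintillator, where light output counts. Gamma absorption depends on the elements present, their amount along the beam and the photon energy, so these features are essentially irrelevant. Zirconium commonly accompanies hafnium, but an elemental hafnium figure already allows for it.

Keep the synthesis and formulate at about 17% filler, which gives roughly 10.5% hafnium. I am highly confident that this meets the stated composition and dispersion requirements. Since the organic fraction may vary with washing, measure the hafnium content of each new batch and adjust the loading accordingly.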